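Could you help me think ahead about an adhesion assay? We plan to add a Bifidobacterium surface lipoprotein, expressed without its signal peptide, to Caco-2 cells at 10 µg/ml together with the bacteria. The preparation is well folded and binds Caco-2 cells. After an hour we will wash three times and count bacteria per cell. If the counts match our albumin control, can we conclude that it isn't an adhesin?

Most people would blame a flat result on misfolded protein, but yours is folded and binds its target. I am more concerned that your blocker is essentially a complete piece of one of the two surfaces you want to keep apart. Such a molecule may have affinity for both. While it fills attachment sites on one, it offers new ones to the other.

Your protein could therefore occupy Caco-2 receptors and catch passing bifidobacteria at the same time. The gains could hide the losses, and you would discard a real adhesin. In Lactobacillus, a full-length adhesin can reattach to bacteria and bridge them to cells well enough to raise adhesion tenfold or more. For your organism that is only a suspicion, but it leaves unchanged counts inconclusive.

To settle it, measure binding of tagged protein to intact bacteria by flow cytometry, with an antibody-only control. If there is none, keep your construct and consider dose and redundant adhesins. If it binds, express the ligand-binding domain alone, trying removal of the N-terminal region first. Confirm that this fragment still binds Caco-2 cells and gives only background on bacteria. Then run fragment, full-length protein and albumin side by side at 0.1–10 µg/ml. Fewer bacteria with the fragment and more with the full-length protein would support both bridging and a role in attachment.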